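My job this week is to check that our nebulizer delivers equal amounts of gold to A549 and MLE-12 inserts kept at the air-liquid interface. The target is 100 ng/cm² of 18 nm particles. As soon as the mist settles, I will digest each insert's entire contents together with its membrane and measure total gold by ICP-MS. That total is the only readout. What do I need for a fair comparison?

Cultures at the air-liquid interface carry a layer of liquid whose depth can differ widely, from about 70 µm on MLE-12 to under 10 µm on A549 with their respective protocols. The same deposit therefore starts more dilute and farther from the cells on MLE-12. That is probably why this line passes less gold in the first two hours. If I were comparing early transport, I would measure both depths and test a top-up of the shallow culture before blaming the cells.

But I am only measuring how much gold lands. Everything goes into one digest straight away, so a particle counts the same whether it is floating in the liquid or touching a cell. Depth cannot change that total, and spare inserts for measuring it would tell me nothing useful.

I will go ahead with the ordinary delivery check. I will spread both lines across the chamber positions, include unexposed blanks, divide the blank-corrected gold by insert area and compare the results directly with the 100 ng/cm² target.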